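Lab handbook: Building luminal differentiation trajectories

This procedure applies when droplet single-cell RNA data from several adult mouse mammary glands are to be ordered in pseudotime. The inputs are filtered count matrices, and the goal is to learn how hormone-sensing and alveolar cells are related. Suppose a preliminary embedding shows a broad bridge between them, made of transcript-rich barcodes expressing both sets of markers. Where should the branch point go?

The bridge's high transcript counts, together with two neighbors' markers, suggest doublets, or two cells per barcode. Such clusters occur in this tissue despite sorting, and trajectory software can route a path through them.

1. Cluster samples individually before integrating. Flag high-count mixed clusters without unique genes, however large, because loading estimates cover only chance pairing.
2. Score the cell cycle, since proliferation also raises counts. Spare clusters with distinctive markers or singlet-level counts.
3. Check for concentrated DoubletFinder calls as further evidence. Workable inputs are 20% expected, pN = 0.25 and individually chosen pK.
4. Correlate each suspect's mean with the average of its parents' mean normalized profiles, using 0.99 as a working minimum. Compare single parents too, because relatives resemble each other.
5. Delete clusters meeting all four conditions, recording them as putative doublets. Merge and repeat at 10%.

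Is this certain to give the true trajectory? You can rely on neither size nor sorting validating a bridge. The thresholds are simply practical choices, and how many real cells get discarded isn't established. Document the exclusions and fit the paths to the retained cells.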